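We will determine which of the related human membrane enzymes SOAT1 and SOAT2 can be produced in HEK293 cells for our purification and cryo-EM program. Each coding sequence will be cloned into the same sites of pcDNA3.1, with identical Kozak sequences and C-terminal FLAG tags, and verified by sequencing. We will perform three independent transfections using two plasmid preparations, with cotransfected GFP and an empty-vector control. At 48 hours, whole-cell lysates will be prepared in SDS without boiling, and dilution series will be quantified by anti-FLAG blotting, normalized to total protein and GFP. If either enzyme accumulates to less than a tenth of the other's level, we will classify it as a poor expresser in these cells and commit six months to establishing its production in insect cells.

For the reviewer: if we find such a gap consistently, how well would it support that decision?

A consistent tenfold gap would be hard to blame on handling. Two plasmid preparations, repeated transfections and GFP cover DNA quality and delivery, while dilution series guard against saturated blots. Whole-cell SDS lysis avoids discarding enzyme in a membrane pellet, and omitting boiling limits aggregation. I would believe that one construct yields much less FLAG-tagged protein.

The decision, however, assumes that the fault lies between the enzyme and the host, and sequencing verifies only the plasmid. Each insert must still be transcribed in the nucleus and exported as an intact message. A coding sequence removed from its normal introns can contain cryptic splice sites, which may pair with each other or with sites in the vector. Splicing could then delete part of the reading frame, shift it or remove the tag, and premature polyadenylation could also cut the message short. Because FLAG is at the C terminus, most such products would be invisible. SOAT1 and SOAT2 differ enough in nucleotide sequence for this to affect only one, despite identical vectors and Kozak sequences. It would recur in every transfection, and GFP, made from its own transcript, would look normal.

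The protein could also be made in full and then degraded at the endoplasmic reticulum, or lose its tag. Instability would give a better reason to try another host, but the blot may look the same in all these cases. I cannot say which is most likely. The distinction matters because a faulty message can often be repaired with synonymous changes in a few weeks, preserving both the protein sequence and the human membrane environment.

Before pursuing any one mechanism, though, I would ask whether the gap exists outside this plasmid. Splicing into vector sequence is only one way for a backbone to treat two inserts unequally. Its 5′ untranslated region could also fold against one coding sequence, leaving an intact message that is poorly translated. With pcDNA3.1 alone, the applicants risk blaming the cells for something that simple subcloning would cure.

The next experiment should put both genes into another mammalian vector with a different 5′ untranslated region, preserving their tags and Kozak sequences, and repeat the blots with the original constructs in parallel. If the weaker enzyme rises to a useful level, production can proceed in HEK293 cells without identifying the cause. Splicing, degradation and tag loss need attention only if it stays low in both vectors, which is also when insect cells become worth considering. As proposed, the result would show only that one enzyme accumulates less from pcDNA3.1 in these cells, and that is too little to justify six months in a new host.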